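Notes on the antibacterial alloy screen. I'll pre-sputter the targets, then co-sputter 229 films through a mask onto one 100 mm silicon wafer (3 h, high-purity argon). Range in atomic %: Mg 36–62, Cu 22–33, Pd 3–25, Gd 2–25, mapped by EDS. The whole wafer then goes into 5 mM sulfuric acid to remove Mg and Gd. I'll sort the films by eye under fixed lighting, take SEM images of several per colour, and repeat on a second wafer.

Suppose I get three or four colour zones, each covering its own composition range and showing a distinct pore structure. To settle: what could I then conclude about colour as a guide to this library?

The obvious reading is that colour tracks starting composition and the pore structure left after etching. Surface oxide could contribute to the colours, since Mg, Gd and Cu all oxidise. To mislead the sorting, though, it would have to vary independently of composition. These films share one deposition, bath and air exposure, and the acid removes Mg and Gd oxides, so remaining differences in oxidation should largely follow the alloy itself. EDS and SEM also establish the correspondence directly, whatever produces the colour.

If the second wafer agrees, colour is a sound, quick guide to composition range and pore type under this process. I can choose representatives from each zone for antibacterial testing.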